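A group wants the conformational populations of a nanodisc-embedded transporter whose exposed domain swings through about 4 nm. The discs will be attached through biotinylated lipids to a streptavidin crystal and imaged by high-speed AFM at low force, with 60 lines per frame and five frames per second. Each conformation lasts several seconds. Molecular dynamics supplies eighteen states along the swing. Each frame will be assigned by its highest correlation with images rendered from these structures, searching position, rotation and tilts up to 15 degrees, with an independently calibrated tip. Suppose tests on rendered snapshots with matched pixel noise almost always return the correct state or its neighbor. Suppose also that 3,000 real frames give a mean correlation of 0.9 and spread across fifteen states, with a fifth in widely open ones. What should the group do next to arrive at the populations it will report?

A correlation of 0.9 tells me that the renderings resemble the particles, but much of that resemblance comes from the overall mound of disc and protein. The synthetic test is more informative, since it shows that pixel noise alone rarely causes large errors. Independent tip calibration and low force also make tip shape and deformation lesser concerns. With conformations lasting seconds and frames taking 0.2 seconds, only a small minority of frames should contain a transition.

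Does the particle hold still just because its conformation does? Biotinylated lipids anchor the disc, but they sit in a fluid bilayer and can allow rocking, and the transporter can move within it. Successive lines are about 3 ms apart, so different strips of one image may record different poses. The search fits a single position and tilt to the whole frame, and the test snapshots were built on that same assumption.

A domain that stands well above the membrane is easy to see, but its height also magnifies rocking. At an illustrative 8 nm above the pivot, ten degrees moves it about 1.4 nm. The eighteen states are only about 0.24 nm apart, so that displacement spans roughly six of them. A closed particle smeared in this way could match an open structure best and still correlate well. One or two real conformations could then spread over fifteen states, including the apparently open fifth, and more frames would not remove the bias.

The slow kinetics offer a way to tell. A real opening should persist for ten or more consecutive frames, whereas rapid wobble should make assignments jump. I cannot yet say which dominates, so I would withhold the raw histogram.

The group should put each molecule's assignments in time order and estimate populations from sustained dwells, merging states it cannot distinguish. It should first verify that this procedure recovers known populations from moving particles rendered line by line. Uncertainty should come from resampling molecules, since ten minutes of imaging holds perhaps two hundred dwells.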